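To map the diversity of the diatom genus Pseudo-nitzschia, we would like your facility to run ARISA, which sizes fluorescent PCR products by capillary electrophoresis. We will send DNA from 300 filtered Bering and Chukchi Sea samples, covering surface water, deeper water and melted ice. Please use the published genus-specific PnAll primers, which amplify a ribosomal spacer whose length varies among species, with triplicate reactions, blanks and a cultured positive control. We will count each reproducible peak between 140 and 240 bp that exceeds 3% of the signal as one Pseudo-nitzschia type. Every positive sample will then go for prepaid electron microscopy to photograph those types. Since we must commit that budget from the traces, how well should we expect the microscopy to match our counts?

Will every peak actually come from Pseudo-nitzschia? The primers are called genus-specific, but that depends on which relatives are in the water. Fragilariopsis is so closely related that the two genera intermingle in ribosomal trees, and it is abundant in Arctic ice and ice-edge blooms. Primers that accommodate all Pseudo-nitzschia could plausibly amplify it too, and a 100 bp window is unlikely to exclude such a similar spacer.

Would that be enough to clear 3%? Suppose an ice sample holds 100,000 Fragilariopsis cells per litre and 1,000 Pseudo-nitzschia, with similar ribosomal copy numbers. Even at one hundredth of the overall amplification yield, the relative would supply half the signal. Where Pseudo-nitzschia is absent, it could supply all of it. Triplicates would reproduce that peak, while the blanks and positive control would look perfect.

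Could sizing errors matter as much? Capillary precision is about one base, so ten species scattered over 100 positions give 45 pairs and perhaps one coincidence. Length variants within a species could add a type or two. Those errors blur the counts, but they would not make an empty sample positive.

What about cells too rare to photograph? At 100 cells per litre, examining the equivalent of 10 mL yields one cell on average and none about 37% of the time. That matters in sparse samples, although concentrating more water helps. No amount of searching would fix a peak from the wrong genus.

I therefore expect a real risk that microscopy will find fewer types than the traces suggest, and sometimes no Pseudo-nitzschia at all, especially in melted ice and nearby water. I think this is more likely than not, though I cannot give a reliable match rate. Before prepaying, I would sequence the products from about twenty samples covering the common peaks and all three habitats, then commit microscopy only to samples with confirmed Pseudo-nitzschia peaks.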